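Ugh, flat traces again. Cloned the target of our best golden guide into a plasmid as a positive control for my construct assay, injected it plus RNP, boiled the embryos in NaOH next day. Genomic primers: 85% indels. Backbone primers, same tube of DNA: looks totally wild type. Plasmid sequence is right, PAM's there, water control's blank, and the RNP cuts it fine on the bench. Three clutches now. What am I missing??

Most likely, unedited cytoplasmic plasmid is swamping your PCR. Cutting and repair happen mainly in nuclei, and boiling whole embryos releases all the copies that never got there. The 85% shows that your RNP is active.

1. Isolate nuclei, since washing only removes external plasmid. At 24 hours, dechorionate, wash and homogenize 20 embryos in ice-cold isotonic buffer, then spin at 10,000 × g. Resuspend and pellet twice through 1 M sucrose in PBS at 5,000 × g (all spins 8 minutes, 4°C). Digest with proteinase K, heat-inactivate and run both PCRs. Expect the plasmid to trail the genome somewhat. The gain is uncertain, so compare with the first supernatant.
2. Inject 10 pg of plasmid into the cell, then RNP separately into the yolk at twice your genomic dose, about 3 fmol.
3. If it's still flat, try DpnI before PCR to remove unreplicated input. The amplicon needs a DpnI site, and use a purified proteinase K prep, as NaOH-denatured DNA digests poorly.
4. Consider whether cut plasmid is being degraded or losing a primer site. Try primers farther out and look for shorter products.

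Sanger misses edits below roughly 5%, so deep sequencing your existing product would tell you whether flat means low or zero.

If it stays low, put the target in a Tol2 vector, inject with transposase mRNA and sample at about five days, when much of the free plasmid has gone. Until this control works, don't reject any guide on a flat plasmid trace.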